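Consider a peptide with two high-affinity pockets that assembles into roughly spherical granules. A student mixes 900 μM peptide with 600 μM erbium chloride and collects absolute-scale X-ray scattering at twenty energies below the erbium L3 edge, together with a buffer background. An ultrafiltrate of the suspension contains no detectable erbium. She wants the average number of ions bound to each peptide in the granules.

The choice of model depends on where the metal can be. Granules grown in excess lanthanide may take up unbound salt, and they then need a separate salt phase to keep that metal out of the binding ratio. Here, however, pockets outnumber ions three to one and no free erbium is detectable. There is no surplus salt to accumulate, so the ordinary homogeneous peptide–metal sphere is appropriate.

The student first resolves the curves using I = I_S + 2f′I_C + (f′² + f″²)I_R, where f′ and f″ are erbium's anomalous corrections. For peptide·Erₓ with volume fraction φ, mass density d, formula mass M and Z electrons, the number density is n = φdN_A/M. The contrast against water is Δρ = nZ − φρ_w, and the metal density is xn.

Keeping d realistic, she simultaneously fits I_S = Δρ²P, I_C = Δρ·xn·P and I_R = (xn)²P, where P describes the sphere population on an absolute scale. She reports x directly. Mass balance provides a check, since x should approach 0.67 if nearly all the peptide has aggregated.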